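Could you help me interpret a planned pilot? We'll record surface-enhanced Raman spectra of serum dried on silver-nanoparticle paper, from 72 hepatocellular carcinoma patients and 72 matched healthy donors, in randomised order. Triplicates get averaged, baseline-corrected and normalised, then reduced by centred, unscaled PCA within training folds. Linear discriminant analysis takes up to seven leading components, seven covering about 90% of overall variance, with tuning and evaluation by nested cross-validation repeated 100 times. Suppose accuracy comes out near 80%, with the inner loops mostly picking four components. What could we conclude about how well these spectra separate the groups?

The signal begins with blood, whose small molecules can change before the serum is separated. Hypoxanthine, for example, leaks from cells during processing delays and gives strong bands on silver. Randomised measurement protects against instrument drift and substrate variation, but cannot undo a difference in collection. Such a difference would have to track diagnosis to inflate accuracy, and nothing described suggests that it does, although comparable handling is worth confirming.

On the paper, some serum wicks away from the sampled spots, and only molecules close to the silver are strongly enhanced. Strong adsorbers dominate, while much of the remaining composition goes unseen. Averaging then suppresses spot variation, baseline correction removes broad background, and normalisation discards absolute intensity. These losses define what is being tested, namely relative band patterns, without biasing its evaluation.

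PCA next leaves behind about 10% of the variance. Because it ranks components without regard to diagnosis, the cap could stop a classifier that was still improving. In that case, the inner loops should often choose six or seven components. They mostly choose four, so components five to seven add little reproducible discrimination and the cap is not binding. A useful feature could lie further down, but it would need to be both faint and consistent to improve accuracy materially, and these results give no sign of one. Finally, fitting and tuning within training folds keeps the held-out subjects out of the model that scores them.

The result would support moderate, real separation, with about four in five subjects correctly classified by this pipeline, mostly using the first four components. Sampling uncertainty is roughly seven percentage points either way, and there is no reason to blame the cap for the remaining errors. The estimate applies to patients versus healthy donors; distinguishing cancer from underlying cirrhosis would require a liver-disease comparison group.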